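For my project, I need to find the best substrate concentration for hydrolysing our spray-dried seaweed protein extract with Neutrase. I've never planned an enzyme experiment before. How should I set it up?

Compare five protein concentrations, keeping the enzyme dose per gram of protein constant. I'd start with 10, 20, 40, 60 and 80 g/L, calculated from the powder's measured protein content, since seaweed extracts contain plenty of carbohydrate and salt.

- First check that the highest concentration can be stirred, and lower it if it gels.
- Salts and other small solutes rise with the protein and may suppress digestion even in your most dilute flask. Unless the extract is already desalted, dialyse some cold until the water's conductivity stays low, remeasure protein, and compare it with untreated extract at your lowest and highest concentrations.
- Make up 25 mL per flask in 0.1 M phosphate buffer, hydrate for an hour, then bring to 50 °C and pH 7. Avoid EDTA, because Neutrase needs zinc and calcium.
- Add Neutrase at 2% of protein weight, which is 20 mg of preparation per gram. Keep mixing and readjust the pH as needed.
- Sample before adding enzyme and at 15, 30, 60, 120 and 240 minutes. Stop each sample at 90 °C for ten minutes.
- Measure degree of hydrolysis (DH) with the OPA assay, using serine standards and subtracting the starting value.
- Run each concentration three times, with a no-enzyme control for each and an enzyme-only blank.

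Plot DH against time, then final DH against concentration. The best choice is usually the highest concentration before DH clearly falls. A fall that disappears after dialysis points to the small solutes, but choose from the untreated results if your process won't include desalting. If your project asks for Km and Vmax, keep the enzyme concentration fixed instead and measure initial rates.

Do one practice run at 40 g/L first to find your assay dilutions before committing the rest of your powder.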